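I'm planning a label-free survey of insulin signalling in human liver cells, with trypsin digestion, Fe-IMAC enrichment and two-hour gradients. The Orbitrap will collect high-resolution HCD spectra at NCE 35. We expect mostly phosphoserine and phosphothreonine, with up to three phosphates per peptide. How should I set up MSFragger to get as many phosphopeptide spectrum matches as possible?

Start by asking whether the thing you are searching for survives being measured. When a measurement destroys a feature, candidates that retain it explain little extra signal. They also offer more ways to match by chance, which probably raises the score that true matches must reach, although that explanation is untested.

At your collision energy, most phosphates leave serine and threonine. A variable modification asks for fragments that still carry them, so a conventional search will miss many usable spectra. A hybrid search, allowing both retention and loss, sounds safest, but it too leaves matches behind.

Search phosphate only as labile mass offsets. Expect roughly 15% more matches than with hybrid, whose performance is about equal only at lower energy, around NCE 25. Remove phosphate from the variable modifications, enable labile mode, and enter 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. The summed offsets take care of your multiply phosphorylated peptides. Enable delta mass localization, set the fragment remainder to −18.01056, and keep neutral loss removal on. Report mass shifts as variable modifications, validate with Percolator at 1% FDR, and then place the sites with PTMProphet in lability mode, omitting the phosphoric acid neutral loss there.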